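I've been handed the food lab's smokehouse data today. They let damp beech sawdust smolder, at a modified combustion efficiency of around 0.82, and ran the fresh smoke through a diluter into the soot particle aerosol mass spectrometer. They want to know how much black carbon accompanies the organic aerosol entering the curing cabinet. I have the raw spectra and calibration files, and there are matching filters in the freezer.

I should end the black carbon sum at C₄⁺. Including everything could put me about tenfold high, since the laser probably chars such smoke into bigger clusters. C₅⁺ is the chief contributor, so it goes too.

I'll take nitrate-equivalent C₁⁺–C₄⁺, with C₁⁺ scaled from C₃⁺ by our calibrant's ratio, and divide by collection efficiency times a relative ionization efficiency for those same ions. Then I'll divide by organic aerosol from the same laser-on periods.

I can't assume this carries over to sawdust, so I'll check the ratio by thermal-optical analysis of the filters.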